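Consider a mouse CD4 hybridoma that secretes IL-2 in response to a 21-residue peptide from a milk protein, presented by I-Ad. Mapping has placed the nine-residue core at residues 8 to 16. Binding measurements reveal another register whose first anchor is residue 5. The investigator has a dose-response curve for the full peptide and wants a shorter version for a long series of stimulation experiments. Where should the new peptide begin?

It should begin at residue 4. When the first core position, P1, is residue n, the default start is n − 4, called P-4, with all four flanking residues native.

Starting at residue 6 (P-2) looks economical, since it preserves the conserved backbone hydrogen bonds and deletes the rival anchor. However, the outer flank can contribute severalfold to potency, and glycine spacers restore only part of that contribution. Losing it can cost more than the competition does. Residue 5 therefore stays unless its removal proves helpful or the experiment requires a single register.

To check the choice, titrate the parent alongside P-4, P-3 and P-2 starts and a control with glycines at P-4 and P-3. Keep the core native and the C-terminus and terminal chemistry constant. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose), and accept a truncation only if both EC50 and maximum hold across repeated experiments.

This default rests mainly on one epitope and one allele. Other epitopes may tolerate shorter flanks, which the titration will reveal.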